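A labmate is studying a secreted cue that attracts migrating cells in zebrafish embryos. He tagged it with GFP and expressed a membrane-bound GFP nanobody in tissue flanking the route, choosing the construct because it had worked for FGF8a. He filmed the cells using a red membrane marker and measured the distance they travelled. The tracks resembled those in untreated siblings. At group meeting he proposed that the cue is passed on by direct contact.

Successful trapping of one tagged ligand does not guarantee trapping of another, so unchanged tracks cannot establish contact delivery. He should first look for GFP accumulating on the flanking tissue specifically in nanobody embryos. If it is absent, he should try expressing the cue's own receptor isoform there. That works for worm EGL-17, but needs validating for his cue. He must then confirm capture and measure reduced ligand in cells matched for position and stage. Even a working sink can leave many cells migrating normally, because it removes only part of the supply.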